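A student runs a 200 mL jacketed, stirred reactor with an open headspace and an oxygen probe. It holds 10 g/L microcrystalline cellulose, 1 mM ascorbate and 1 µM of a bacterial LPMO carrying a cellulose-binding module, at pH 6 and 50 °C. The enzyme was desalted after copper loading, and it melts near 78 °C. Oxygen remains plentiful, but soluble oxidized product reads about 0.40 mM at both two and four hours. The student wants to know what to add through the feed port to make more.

**1. How does such a plateau arise, and what does its height tell us?**

Product accumulates while active enzyme has reductant, oxidant and accessible cellulose, and it levels off when any of these fails. One cleavage consumes about one ascorbate, so divide product by starting ascorbate: 0.40/1.0 = 0.40. A value near one would suggest exhaustion. This value leaves room for unused reductant, although it misses side reactions and oxidized sites still on the solid. The high melting temperature does not guarantee surviving enzyme, because LPMOs can be inactivated far below it, probably by oxidizing themselves.

**2. Why not feed enzyme and ascorbate together to cover both possibilities?**

The combination can yield less than enzyme alone. Even after four hours of warm stirring in air, the suspension may hold enough reductant and cellulose to support fresh LPMO. Another 1 mM ascorbate probably creates excess hydrogen peroxide, which damages the incoming enzyme. That explanation is inferred, and few enzymes have been examined, so the student should measure the effect.

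**3. How should the student choose the feed?**

First, withdraw five equal samples while stirring, so that each contains the same amount of solid. Keep one as a control. Supplement the others with 1 µM copper-loaded LPMO, with 1 mM ascorbate, with both, or with 10 g/L cellulose and 1 mM ascorbate.

Next, mix them in air at 50 °C for about 20 hours. Filter each, digest the soluble products with an endoglucanase, and quantify oxidized dimers and trimers chromatographically. Multiply each concentration by its final volume divided by its initial volume, then subtract the control.

Recovery with LPMO alone, and none without new LPMO, identifies inactivation. The reactor should then receive only enzyme, unless adding both gave the larger gain. The student should repeat this check before later feeds, since the reductant is finite.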